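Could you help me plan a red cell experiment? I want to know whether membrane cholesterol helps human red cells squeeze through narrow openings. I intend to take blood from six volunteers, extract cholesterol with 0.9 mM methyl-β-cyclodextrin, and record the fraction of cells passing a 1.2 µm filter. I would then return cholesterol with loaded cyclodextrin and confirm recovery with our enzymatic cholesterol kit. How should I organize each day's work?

Organize it so that every aliquot gets both the kit and the filter. The kit cannot confirm recovery, because these cells can regain all their cholesterol and still filter badly.

1. Draw blood on the day. About two weeks at 4 °C in EDTA tubes reduces both filterability and membrane domains.
2. Wash each donor's cells and divide them into untreated, depleted, repleted and control aliquots. Give the control a cyclodextrin–cholesterol mixture that leaves content unchanged.
3. Treat the depleted and repleted aliquots with 0.9 mM methyl-β-cyclodextrin for 30 minutes at room temperature, then wash.
4. Give the repleted aliquot 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. Match the washes and waiting times in the other tubes.
5. Measure cholesterol per cell and filter passage in all four, keeping cell concentration and pressure the same.

With this regimen, expect content to return fully while passage stays about as poor as after depletion. The cholesterol-enriched domains at the cell rim also stay missing. Their absence may explain the defect, though another lasting effect of cyclodextrin, such as phospholipid loss, could too. Since cholesterol's distribution has not been restored, poor passage is no reason to dismiss its role.

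Read the mixture control first. If it filters poorly, sort out the reagent or handling before interpreting the other tubes. If it filters normally and the repleted cells regain only their cholesterol, report that add-back restored content but not filterability.

The first thing to try then is another add-back dose or duration, with live imaging. Label suspended cells with 0.55 µM mCherry-D4 for 25 minutes at 20 °C, wash, and allow four minutes each for attachment and spreading on poly-L-lysine. Count rim and central domains separately, and keep filtering every aliquot. Accept a regimen as a rescue only when content and passage both match that donor's untreated cells.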